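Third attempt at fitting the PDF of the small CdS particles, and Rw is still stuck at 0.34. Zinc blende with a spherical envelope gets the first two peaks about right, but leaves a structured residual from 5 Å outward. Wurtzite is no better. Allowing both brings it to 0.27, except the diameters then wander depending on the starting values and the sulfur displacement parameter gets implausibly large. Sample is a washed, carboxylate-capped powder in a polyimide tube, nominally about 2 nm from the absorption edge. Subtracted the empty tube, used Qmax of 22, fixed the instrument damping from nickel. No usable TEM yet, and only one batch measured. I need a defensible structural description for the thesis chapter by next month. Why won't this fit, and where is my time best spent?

My best bet is that the particles aren't small pieces of either bulk lattice. The first two peaks mainly reflect local tetrahedral bonding, which almost any CdS model gets right. Wandering diameters and an inflated sulfur parameter suggest that the second phase is just absorbing misfit, so don't report those phase fractions.

There are four causes worth separating, likeliest first:

- The core may have a nonbulk cluster structure, especially if the absorption peak is sharp and near 310 to 325 nm. Fit discrete models using the Debye equation in DiffPy-CMI, starting from published CdS and CdSe clusters and the carboxylate-capped InP magic-size cluster with Cd and S substituted.
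- Stacking faults or a nonspherical shape become likelier if the absorption is broader and redder. Zinc blende and wurtzite diverge at about 5 Å, and mixing them doesn't reproduce faults within one particle. Try finite models with different stacking sequences and shapes.
- Leftover cadmium carboxylate or ligand scattering may contribute, since subtracting the tube removes neither. Look for sharp low-angle reflections or a broad hump near 1.4 inverse angstroms, and rewash without alcohols if you find precursor.
- If these are magic-size clusters, the powder may be a mixture. Washing can turn some oleate-capped clusters into ordinary dots, and temperature alone can switch the 311 and 322 nm isomers. Neither happens in every lab, so check for signs of both.

Spend the first two days on the data. Reprocess with Qmax at 18 and 20, and vary the background scale slightly. Residual features that move are artifacts, while those that stay need explaining. Also redissolve some of the measured powder and compare its absorption with the unwashed sample's. A shift between 311 and 322 nm suggests isomerization, while new redder absorption or sharp PDF correlations beyond 20 Å suggest dots.

Then give two weeks to discrete models, refining only scale, expansion, one displacement parameter per element and correlated motion. Prefer the model that removes the structured residual and converges from different starts. Meanwhile, make a second batch and measure its PDF promptly if you can. If washing produced dots, make that batch with phenylacetate, which tends to survive purification better. I wouldn't wait for TEM, which is unlikely to settle this.

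If nothing fits, you can still defend the Cd-S and Cd-Cd distances, the distance over which correlations persist, and the demonstrated failure of both bulk models, noting any signs of a mixture. That is a sound chapter.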